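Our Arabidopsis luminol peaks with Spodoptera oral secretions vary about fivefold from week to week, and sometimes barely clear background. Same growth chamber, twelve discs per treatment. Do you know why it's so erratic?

My best bet is variation in the secretions, especially if you collect them fresh each week. Both their elicitor content and their ability to quench luminol can change with diet, instar and time since feeding. Collect one large pool on ice from larvae of the same instar, fed on Arabidopsis for at least three days. Spin it, freeze single use aliquots at minus 80 °C, and test 1:10, 1:50 and 1:250, though quenching can persist at all three.

Next comes the tissue, which varies even within one chamber. Use matching leaves from four to five week old plants before bolting, float the discs overnight, and assay at the same hour. Twelve discs is reasonable if they come from at least six plants, each represented in every treatment.

Reagent drift is third, so make the mix fresh from frozen luminol and HRP aliquots.

To separate these, put 100 nM flg22 on every plate, plus wells without discs containing 5 µM H2O2, with and without secretions. If peroxide alone varies, blame the reagents or reader. If that holds but flg22 varies, it's the plants. If both hold, it's the secretions, and the spiked wells will reveal quenching. If they do, try dialyzing some of the pool (3.5 kDa cutoff) to remove small quenchers, and use the retained fraction at about 1:100. Repeat the spike and check that discs still respond, since small elicitors can be lost too.

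Compare integrated counts within plates and treat week as a block. If pooled secretions still barely clear background, switch to L-012 for more signal.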